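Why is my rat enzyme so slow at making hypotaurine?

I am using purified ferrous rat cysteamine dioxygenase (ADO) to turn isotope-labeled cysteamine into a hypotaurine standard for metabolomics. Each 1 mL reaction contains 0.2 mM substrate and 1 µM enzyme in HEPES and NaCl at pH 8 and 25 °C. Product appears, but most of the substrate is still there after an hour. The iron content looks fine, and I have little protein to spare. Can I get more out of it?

Best answer: Try running the reaction in 55% glycerol. With mouse ADO, this makes turnover about seven times faster well below KM, which is several millimolar in plain buffer. Glycerol appears to help cysteamine bind the ferrous iron productively, through both its thiolate and its amine. Plain buffer forgoes that gain, and a few percent of glycerol does little. The evidence is limited to the mouse enzyme, so test yours with unlabeled substrate first.

1. Prepare 1 mL reactions at 0, 40 and 55% glycerol by volume, using 0, 500 and 688 µL of 80% glycerol. Reduce these amounts to allow for any glycerol in your enzyme stock.
2. Add 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl, and water, leaving room for enzyme and substrate.
3. Mix thoroughly and equilibrate with air at 25 °C. Keep aerating gently, since glycerol slows oxygen transfer.
4. Leave out BSA, sucrose, PEG-200, taurine and glyceraldehyde, which inhibit mouse ADO. Test any reductant or chelator before including it.
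5. Add enzyme, then start with fresh cysteamine at your usual 0.2 mM. Run an enzyme-free control for each mixture.
6. Measure initial rates of hypotaurine formation, because oxygen can be consumed without giving product. Glycerol alters ionization, so dilute your mass spectrometry samples and calibrate at each glycerol level.
7. Use the best condition for the labeled batch, and hold its glycerol content constant when comparing later batches.

To choose sampling times, use v = kcat[E][S]/(KM + [S]), counting only ferrous enzyme. Well below KM, the substrate half-life is 0.693/((kcat/KM)[E]). If rat ADO behaves like mouse ADO, expect a half-life of roughly 20 minutes in 55% glycerol at 1 µM enzyme, against about two and a half hours without it.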